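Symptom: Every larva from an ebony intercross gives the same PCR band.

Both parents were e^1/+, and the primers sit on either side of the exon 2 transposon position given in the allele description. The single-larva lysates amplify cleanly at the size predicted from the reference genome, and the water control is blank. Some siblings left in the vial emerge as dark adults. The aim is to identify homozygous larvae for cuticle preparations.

Likely cause: The annotated insertion is not a dependable marker. A dark e^1 stock can amplify normally across this position, hiding the three quarters of offspring that carry the allele.

Check: Run dark homozygous adults beside wild type. Do this yourself, since results elsewhere are mixed and stocks may differ. Equal-sized bands mean you should retire the assay. They do not exclude an insertion elsewhere. Adding a transposon primer will not help, because homozygotes retain the normal band.

Fix: For loss of function, switch to e^11, which carries a deletion of about 500 bp. Compare overlapping amplicons from mutant and wild-type adults, sequence the shortened one, and design primers outside the breakpoints. If wild type gives 1,100 bp, mutants give about 600 bp. Make sure known heterozygous larvae give both bands, as the shorter may dominate, and look for a 1:2:1 ratio. Verify by western blot if needed, because protein is undetectable while mRNA can be high.

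If e^1 is essential, follow a validated linked polymorphism or a larval-visible balancer. Many balancers are themselves ebony mutants.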